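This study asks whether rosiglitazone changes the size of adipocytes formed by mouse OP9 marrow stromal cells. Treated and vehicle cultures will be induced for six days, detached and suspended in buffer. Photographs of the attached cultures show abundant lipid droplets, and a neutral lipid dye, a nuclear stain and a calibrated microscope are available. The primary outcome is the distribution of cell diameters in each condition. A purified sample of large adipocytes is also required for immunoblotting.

The usual first move would be to spin the suspension, skim the surface and discard the pellet as progenitors. Here that could discard the adipocytes themselves. We expect the day-six OP9 pellet to contain every stage, about 7–40 µm across, including many cells above 35 µm. Other cultures can yield floating adipocytes, for unknown reasons, so no fraction will be discarded unexamined.

1. We will reserve a well-mixed, unspun aliquot of each harvest as the reference for counts and diameters.
2. We will spin the remainder gently and inspect the pellet, supernatant and surface for nucleated, lipid-rich cells.
3. We will compare pellet and reference counts and size distributions, correcting for volume and concentrating on cells above 30 µm. Any shortfall will prompt a search of the upper fractions for those cells and for free lipid, which suggests rupture.
4. We will score maturity from diameter and droplet morphology together, because roughly 20–60% of small cells can also take up lipid dye.
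5. For immunoblotting, we will harvest and wash any floating layer. Pelleted adipocytes, and any sample needing a defined size, will go through deterministic lateral displacement, in which micropillars deflect large cells. We expect this to lose under a tenth of the large cells. Conventional fluorescence sorting can lose about half at 10 psi and nearly everything above 30 µm at 20 psi.
6. We will start with 42 µm gaps and a one-fifteenth row shift, aiming for a 19 µm cutoff, and calibrate with our own cells. The input will be stirred and filtered, and the output spun gently to reverse its roughly fortyfold dilution.

The evidence for pelleting is qualitative and does not establish complete recovery. We will therefore make the reference comparison separately in each condition, so that unequal losses are not mistaken for a drug effect.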